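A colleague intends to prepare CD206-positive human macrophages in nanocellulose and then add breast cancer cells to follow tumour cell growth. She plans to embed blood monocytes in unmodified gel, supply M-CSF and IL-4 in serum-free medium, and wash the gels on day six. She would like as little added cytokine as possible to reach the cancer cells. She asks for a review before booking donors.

Most people would begin by adding more washes, but thorough washing of a soft gel is awkward, and the cytokines may be unnecessary. Phosphorylated nanocellulose makes most monocytes CD206-positive on its own, at a level comparable to M-CSF plus IL-4 on plastic. Her unmodified gel lacks this effect, and carboxylated or sulfated substitutes appear weaker.

She should embed 2 million CD14-selected cells per mL in 0.5% phosphorylated birch gel and grow them for six days in serum-free MammoCult with 4 µg/mL heparin. With about three donors, she should compare live yield and CD206 against plastic with and without cytokines, always within a donor.

These cells are M2-like, and nobody should yet assume they are suppressive. They release two to three times as much IL-1β as unstimulated cells on plastic, which could matter to the cancer cells. Persistence of CD206 beyond day six is an open question, so she should restain when coculture ends. If the lot yields enough cells, clearly surpasses untreated plastic and comes near the cytokine control, she should switch. Otherwise she should try another lot or keep the cytokines.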